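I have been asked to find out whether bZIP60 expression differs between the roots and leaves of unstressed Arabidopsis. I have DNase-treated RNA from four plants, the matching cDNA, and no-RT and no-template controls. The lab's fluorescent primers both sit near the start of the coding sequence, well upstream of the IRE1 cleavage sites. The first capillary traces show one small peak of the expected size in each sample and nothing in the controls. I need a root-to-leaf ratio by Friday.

A faint bZIP60 peak in unstressed tissue makes me stop and check what was amplified. When PCR crosses the double hairpin at the splice site, unspliced template can yield a little product of the spliced size. If I were claiming basal splicing from such a peak, I would need to amplify genomic DNA alongside and subtract its signal.

My primers both lie upstream, though, so the amplicon contains no hairpin. Spliced and unspliced transcripts give the same product, and I want their total. There is no false spliced peak to subtract, and an ordinary expression analysis will do.

I will run a cDNA dilution series and choose an input and cycle number at which peak area follows template amount, both for bZIP60 and for a reference gene that is stable across these organs. Then I will divide each bZIP60 area by its reference area, take the root-to-leaf ratio for each plant, and report the geometric mean with its confidence interval. I will label the result as total bZIP60 transcript.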